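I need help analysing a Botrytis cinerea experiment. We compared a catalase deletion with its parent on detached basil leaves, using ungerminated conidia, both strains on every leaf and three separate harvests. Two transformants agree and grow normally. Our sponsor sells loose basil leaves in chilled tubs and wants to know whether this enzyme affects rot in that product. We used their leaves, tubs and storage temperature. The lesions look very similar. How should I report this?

An ordinary paired comparison will do. Detached leaves can mislead when they stand in for living plants or other species, because a detoxification mutant may look normal in one assay and be impaired in another. Such a claim would call for several hosts tested together. Your sponsor's product is itself detached basil, held under the conditions you used, so you have measured the tissue of interest directly.

Subtract the droplet footprint from each infected area. Fit strain as the effect of interest, with harvest, tub and leaf accounting for shared variation, so that neighbouring spots are not counted as independent replicates. Report the mutant/parent ratio with its confidence interval, and give the proportion of inoculations that produced rot for each strain.

Compare that interval with the smallest reduction the sponsor would care about. If it excludes such a reduction, conclude that losing this catalase has no practically important effect on rot of these packed leaves. If it is too wide, add harvests. You do not need other plant species to answer this question.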